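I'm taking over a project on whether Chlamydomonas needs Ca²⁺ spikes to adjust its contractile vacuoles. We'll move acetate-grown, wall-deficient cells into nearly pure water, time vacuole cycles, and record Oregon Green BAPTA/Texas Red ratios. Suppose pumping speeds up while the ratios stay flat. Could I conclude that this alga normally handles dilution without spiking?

I'd be drawing a negative conclusion about normal cells from incomplete ones. If the absent part helps register the stimulus, or its loss changes the cell's physiology, the silence belongs to the mutant alone.

That is likely here. Wall-deficient strains seem not to spike on dilution, though most walled cells do. Why is unresolved, and the evidence isn't extensive. At best I'd learn that this strain can pump faster without detectable spikes, and I'd be wrong to say that the species makes none.

I could test the dye with 120 mM NaCl, to which wall-deficient cells can be unusually sensitive, but that wouldn't show that they sense dilution normally. The claim needs a walled wild type run alongside. I'll switch both rapidly to water with 50 µM CaCl₂ and count ratio rises above 3% lasting at least two frames, low enough to catch spikes averaging 6%.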